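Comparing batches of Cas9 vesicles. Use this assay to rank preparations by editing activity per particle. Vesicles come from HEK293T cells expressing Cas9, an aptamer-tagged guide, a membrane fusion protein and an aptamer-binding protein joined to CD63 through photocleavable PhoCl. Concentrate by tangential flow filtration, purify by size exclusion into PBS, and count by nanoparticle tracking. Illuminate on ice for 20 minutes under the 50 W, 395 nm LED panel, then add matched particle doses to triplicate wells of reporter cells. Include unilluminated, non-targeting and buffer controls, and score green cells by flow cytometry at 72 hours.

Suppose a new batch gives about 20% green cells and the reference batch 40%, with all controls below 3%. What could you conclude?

The comparison depends on equal particle doses, equivalent cargo release and a reporter that still responds to dose. Nanoparticle tracking works best on uniform, strongly scattering beads, whereas vesicles are dim, heterogeneous and accompanied by other particles. Absolute counts are therefore approximate. However, batches made and purified identically should share most of that bias. Explaining the whole gap would require a roughly twofold differential counting error, which is unlikely with similar size profiles and fixed settings. Extra inactive particles would be a real reduction in activity per particle.

Illumination might damage the cargo, and the unilluminated control cannot exclude this because it also lacks release. However, RNA and ordinary protein residues absorb very little at 395 nm, PBS contains no photosensitiser, and ice limits heating. Both batches also receive the same exposure, so modest damage would lower both without changing their order. The reference's 40% response shows that ample activity survives.

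The percentage of green cells eventually saturates. A simple single-hit correction gives about 0.22 and 0.51 events per cell, a ratio of roughly 0.44. Background subtraction changes this little, and a lower reporter ceiling would widen the underlying gap without reversing it.

The new batch is therefore less active per particle than the reference, at roughly half the activity under these conditions. The low controls support light-dependent, guide-specific editing. A dose series would refine the potency ratio, while the result alone does not distinguish poorer loading, release or delivery.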